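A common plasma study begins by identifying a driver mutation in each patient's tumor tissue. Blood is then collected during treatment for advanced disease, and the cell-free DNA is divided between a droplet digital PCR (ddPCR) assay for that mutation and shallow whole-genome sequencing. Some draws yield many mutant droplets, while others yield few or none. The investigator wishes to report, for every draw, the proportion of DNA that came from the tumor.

Interpretation starts with measuring the floor of the copy number estimate. In some datasets ichorCNA levels off around 5%, even with 6× coverage and low-purity initialization. In many others it drops below 3% or reaches zero, sometimes with tumor DNA present. The reason for this difference is unknown, so a floor cannot be borrowed from another laboratory.

Process healthy samples excluded from the normal panel alongside patient samples whose low burden is independently established. Both are needed, because healthy donors alone may understate the floor. Next, correlate the estimates with ddPCR within each quartile of positive allele fractions. Where estimates flatten while allele fractions continue downward, report them as unquantifiable.

Doubling the ddPCR detection limit does not give an upper bound for negative draws, since that assay examines a single locus. A negative draw scoring well above the floor may contain abundant tumor DNA. Retain it as a possible miss, and compare its gains and losses with matched tissue, neighboring draws and the clinical course. How often such misses occur remains uncertain.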